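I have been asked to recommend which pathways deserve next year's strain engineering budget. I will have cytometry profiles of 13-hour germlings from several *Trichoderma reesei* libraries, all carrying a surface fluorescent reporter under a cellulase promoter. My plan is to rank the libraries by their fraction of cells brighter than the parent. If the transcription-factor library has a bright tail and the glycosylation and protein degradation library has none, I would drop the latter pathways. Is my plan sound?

Ranking by bright germlings is the usual shortcut, but it treats an absent early signal as an absence of useful clones. A glycosylation and protein degradation library can look parental at 13 hours while holding hypersecretors. That rests on one strain and reporter, but it means I could cut funding for productive targets.

I need a profile under production conditions. I'll grow that pool and a marker-matched parent for 24 hours on glucose, induce for 72 hours on 2% microcrystalline cellulose, and digest the walls in stabilized buffer. The protoplasts can keep their fluorescence and show a brighter subpopulation, which I would sort and regenerate.

I can't simply rank by late brightness either, since nobody knows where that signal resides and some bright clones won't secrete more. Sorting also isn't proven better than random picking. I'll therefore compare about 20 bright and 20 random clones with the matched parent in flasks, measuring endoglucanase per unit of mycelial protein. If the protoplasts overlap too, I'll harvest later and then assay random clones. I will base the budget on flask results from each library.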